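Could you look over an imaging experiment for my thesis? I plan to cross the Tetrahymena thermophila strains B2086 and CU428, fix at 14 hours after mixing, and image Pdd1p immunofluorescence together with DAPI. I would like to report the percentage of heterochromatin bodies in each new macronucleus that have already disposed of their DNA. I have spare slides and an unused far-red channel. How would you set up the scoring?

Put an anti-DNA antibody in that far-red channel, and base your scoring on it. At this stage, Pdd1p bodies look depleted with DAPI even though they contain DNA, and the antibody stains them intensely. With DAPI alone, your percentage would include bodies that still hold DNA.

Outline the discrete Pdd1p foci first, then measure both DNA labels within those outlines and in the neighboring nucleoplasm. Treat one spare slide with DNase, and leave the anti-DNA antibody off another. The far-red signal should vanish from both. If it persists, track down the source before scoring.

Use a further slide for in situ hybridization with a Cy3-labeled Tlr1 probe, followed by Pdd1p immunostaining. This eliminated element lies inside the bodies at 14 hours, which gives you independent evidence of DNA there.

Neither DAPI nor the antibody is an established gauge of DNA concentration in these structures, so label your graph "relative staining." Count a dim body with a controlled antibody signal as one that still contains DNA.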